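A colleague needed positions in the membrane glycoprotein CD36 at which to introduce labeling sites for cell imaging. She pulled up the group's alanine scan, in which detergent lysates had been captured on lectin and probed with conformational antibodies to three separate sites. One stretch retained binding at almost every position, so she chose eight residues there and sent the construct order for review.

**Review:** Hold the order until these positions have been checked on cells. Extraction and capture may alter epitope exposure or select molecules, making a sensitive stretch appear tolerant. How often this happens is uncertain. Stain the eight passing alanine mutants in fixed, permeabilized cells with the same antibodies, titrated for flow cytometry. Calculate 100 × (mutant − mock)/(wild type − mock). Among mutants expressing at least about 40% of wild type, flag those with every conformational antibody below 50%. Prefer positions that retain binding in both formats, then verify the actual labeling constructs.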